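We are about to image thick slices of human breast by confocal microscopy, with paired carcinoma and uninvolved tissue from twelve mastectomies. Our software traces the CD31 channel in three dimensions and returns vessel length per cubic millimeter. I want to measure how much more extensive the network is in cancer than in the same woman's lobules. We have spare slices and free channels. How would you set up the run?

Most capillaries in normal breast lobules can stain for CD36 while showing no detectable CD31, whereas carcinoma vessels are generally CD31-positive and CD36-negative. Tracing CD31 could therefore drop much of the normal network and exaggerate the tumor's excess, even with paired samples. Von Willebrand factor tends to miss the same capillaries. You should trace validated vessels carrying either CD36 or CD31.

1. Label both markers in separate channels in every slice. Include vimentin to help reject CD31-positive plasma cells. Establish background without primary antibodies, and confirm that labeling reaches the full imaging depth.
2. Position stacks by anatomy, keeping intralobular, interlobular, and tumor stroma separate. Aiming at bright CD31 can steer you away from capillary beds.
3. Mask adipocytes by shape, because their CD36-positive rims could be traced as vessels.
4. Use spare slices to establish that CD36-only tubes have laminin sheaths, hold red cells in single file, and join CD31-positive branches. VE-cadherin offers further support in confocal images. Laboratories have had mixed results with this pattern, so verify it in your tissue before the full run.
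5. Merge the two vessel masks before tracing. Fold CD36-positive pericytes into their vessel so that each segment has one centerline.
6. Add the CD36-only, CD31-only, and double-positive lengths, and divide by compartment volume. Compare within patients, and report each class's share.
7. For each tissue, calculate m as CD36-only length divided by total length. CD31 tracing alone inflates the tumor-to-normal ratio by (1 − m in tumor) / (1 − m in normal).

Titrate CD31 on the lobular capillaries themselves, as a brilliant arteriole says little about their detection, and rerun the tracing at several reasonable thresholds. CD31 expression may be low rather than absent, so the length it misses will depend on your staining and microscope.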